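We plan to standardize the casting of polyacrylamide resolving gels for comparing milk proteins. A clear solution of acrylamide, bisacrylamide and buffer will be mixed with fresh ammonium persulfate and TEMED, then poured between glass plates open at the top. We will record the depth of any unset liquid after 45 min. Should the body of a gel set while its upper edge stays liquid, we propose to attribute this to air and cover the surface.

That interpretation will stand. Blaming oxygen is premature when dried, mercerized citrus cellulose grafts poorly with methyl acrylate, iron and persulfate, because that fiber first needs a day of stirring in water. Our mixture is fully dissolved, so there is nothing to soak. Oxygen inhibits acrylamide polymerization, and failure confined to the exposed edge is its usual sign.

An unset top layer above firm gel will therefore be scored as oxygen inhibition. We will overlay each resolving gel with isopropanol immediately after pouring and rinse it off once the gel has set.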